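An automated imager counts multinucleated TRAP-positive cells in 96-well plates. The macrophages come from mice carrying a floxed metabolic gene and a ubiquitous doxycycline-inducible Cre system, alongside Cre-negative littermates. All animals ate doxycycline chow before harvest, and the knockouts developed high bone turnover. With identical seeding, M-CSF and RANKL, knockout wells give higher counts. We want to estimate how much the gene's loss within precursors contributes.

Each count arises from a cell population with both a genotype and a past. On an additive scale, let I be the effect of lacking the gene and H the effect of having lived in a mutant animal. Then:

Knockout − control = I + H.

More mice estimate this sum more precisely without separating it. A large difference is fully compatible with I = 0.

To eliminate H, isolate macrophages from mice never fed doxycycline, split each preparation, and induce one half before RANKL. The halves share their past. With D representing the drug's own effect:

Cre-positive treated − vehicle = I + D.

Cre-negative treated − vehicle = D.

Subtracting the second difference from the first gives I, assuming Cre itself is harmless. Verify viability and target loss, and include submaximal RANKL so that counts can rise.

Calculate the confidence interval across mice. If it sits near zero and excludes the original difference, action in other cells is the better explanation. Here I covers only the stages and signals present in culture, so earlier intrinsic roles remain untested.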